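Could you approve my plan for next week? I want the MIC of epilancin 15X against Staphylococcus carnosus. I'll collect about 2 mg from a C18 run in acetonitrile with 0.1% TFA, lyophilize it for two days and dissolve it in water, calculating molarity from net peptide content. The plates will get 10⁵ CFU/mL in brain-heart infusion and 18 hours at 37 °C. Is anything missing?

The culture conditions are fine. What gives me pause is that nothing between column and plate changes the peptide's salt form. A strongly basic molecule holds on to the anion of the acid it was purified in, however long you pump on it. Allowing for that anion's weight corrects the dose, but leaves any effect on activity untouched.

For you the anion is trifluoroacetate, amounting to about 30% of the peptide's own mass. Although the amount in a well won't trouble the bacteria, it makes epilancin 15X look considerably weaker. We don't know how it does so, but expect your MIC to be too high.

Please replace it with chloride before you make the stock. Dissolve your 2 mg in about 6 mL of 2 mM HCl, which is roughly two equivalents of acid per basic group. Freeze it in liquid nitrogen, lyophilize overnight, and repeat with fresh acid at least twice. After the final drying, dissolve it in sterile water and measure the concentration again, because your earlier figure for peptide content will no longer apply.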